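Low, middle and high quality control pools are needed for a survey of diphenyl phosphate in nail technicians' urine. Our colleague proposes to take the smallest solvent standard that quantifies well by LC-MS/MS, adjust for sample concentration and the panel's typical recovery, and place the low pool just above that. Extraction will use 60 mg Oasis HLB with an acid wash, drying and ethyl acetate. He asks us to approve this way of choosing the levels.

Hold off on the levels until you have chosen a cartridge using diphenyl phosphate's own recovery. With this procedure, HLB recovers much less of it than 30 mg Bond Elut Plexa does, so a low control based on the panel's typical figure could be unquantifiable. One suspicion is that HLB won't let go of it in ethyl acetate, though I could just as well believe the bed stays too wet.

Run both cartridges with pooled urine, doubling the wash and eluent for HLB. Keep the other analytes in, since Plexa has its own weak spot in 5-hydroxy-imidacloprid. On each, run reagent and urine blanks, triplicates spiked before extraction (A), and triplicates spiked into the eluate before evaporation (B). Use labeled diphenyl phosphate if the pool has a background. From the mean areas, percent recovery is 100 × A/B.

Then compare B with an equivalent solvent standard, because suppression can erase most of a well-extracted compound's signal.

Take the better cartridge for diphenyl phosphate, which should be Plexa, and set the low pool to clear the quantification limit after both losses.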